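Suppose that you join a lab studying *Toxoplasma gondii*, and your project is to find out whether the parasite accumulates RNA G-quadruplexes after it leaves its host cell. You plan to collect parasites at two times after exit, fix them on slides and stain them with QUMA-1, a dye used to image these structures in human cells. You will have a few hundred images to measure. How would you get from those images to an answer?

The usual approach is to measure each parasite's brightness and call it RNA quadruplex content. Its flaw is the assumption that a dye which is RNA-selective in human cells will be selective in your preparation too.

In fixed *Plasmodium falciparum*, that assumption fails. Much of the QUMA-1 signal looks nuclear and is DNase-sensitive, and RNase removes only part of it, so total brightness overstates RNA. The evidence is limited and qualitative, and comes from one strain after saponin release, air-drying and formaldehyde fixation. Whether *Toxoplasma* behaves the same way isn't established, so you must check.

The cause is also unknown. Perhaps DNA quadruplexes outshine scattered RNA ones. Perhaps the preparation or dye concentration lets the dye bind ordinary DNA, which would not be peculiar to parasites. You need the same controls in either case.

For each collection time, take three fixed, permeabilised slides. Using the amounts that work for *Plasmodium*, put 0.12 U/µl DNase on the first, and 5 U RNase A with 20 U RNase T1 on the second. The third gets only buffer. Keep them all at 37°C for 1 h. Next, wash three times for 5 min in PBS, with 1 µM QUMA-1 and 2 µg/ml DAPI in the last wash, and rinse in RNase-free water. Use DAPI to see where the nuclei are and whether the DNA was digested. Then image parasites of matched stage at identical settings.

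Now compare each digest with the buffer slide. A large loss with DNase tells you that total intensity does not measure RNA. No loss with either enzyme should make you suspect background or failed digestion. Signal that goes with RNase and stays with DNase is your candidate for RNA quadruplexes, though you have not proved its structure. Compare your two collection times on that signal alone.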